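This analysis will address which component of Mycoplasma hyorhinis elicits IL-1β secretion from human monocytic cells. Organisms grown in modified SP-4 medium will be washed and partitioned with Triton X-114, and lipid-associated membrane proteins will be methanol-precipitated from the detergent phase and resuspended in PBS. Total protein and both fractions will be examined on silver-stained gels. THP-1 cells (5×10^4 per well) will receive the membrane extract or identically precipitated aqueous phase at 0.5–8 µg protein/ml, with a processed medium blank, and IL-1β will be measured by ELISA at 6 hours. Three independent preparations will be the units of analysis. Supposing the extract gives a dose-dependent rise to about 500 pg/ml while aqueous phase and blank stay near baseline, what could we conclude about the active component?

If I imagine this result misleading me despite clean controls, the culprit must come from the organism, follow the detergent phase and survive methanol precipitation. The processed blank should already expose activity from medium components, reagent endotoxin or ordinary Triton carryover.

My first candidate is mycoplasma DNA or RNA, which the blank would lack. But nucleic acids are highly charged and partition overwhelmingly into the aqueous phase, which is inactive after the same precipitation. Traces in the extract would need to be far more potent than that larger pool, and without transfection they have poor access to cytosolic sensors. I find that unlikely to explain 500 pg/ml.

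My second candidate is a membrane lipid or small lipopeptide, which a silver-stained gel would not reliably reveal. Methanol should remove much of the free lipid, though not necessarily all. Against that residue I set abundant mycoplasma lipoproteins, which concentrate in this phase and stimulate TLR2 at very low concentrations. They are much the likelier source, although their activity usually resides in the acylated amino terminus, so dosing by protein mass says nothing about whether the folded protein matters.

I would conclude that the recovered activity lies in the hydrophobic membrane fraction and most probably belongs to its lipoproteins. That does not identify an individual protein or exclude an aqueous factor inactivated by methanol. To sharpen the assignment, I would test lipase treatment and TLR2 blockade, remembering that active lipopeptides can survive proteinase K.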